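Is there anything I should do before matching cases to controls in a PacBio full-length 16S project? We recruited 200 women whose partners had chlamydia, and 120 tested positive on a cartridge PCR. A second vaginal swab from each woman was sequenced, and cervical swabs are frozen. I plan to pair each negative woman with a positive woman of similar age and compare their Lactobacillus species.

**Best answer:** Before matching, search all 200 libraries for Chlamydia trachomatis, using a reference that can assign it. In a group this heavily exposed, negative women with reads may well be infected. The cartridge detects fewer organisms than PacBio needs, but it received a different swab.

The expected infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], with prevalence p, clinical sensitivity Se and specificity Sp. At 60% prevalence, 95% sensitivity and near-perfect specificity, that is 7%, or five or six of your controls.

For each negative woman with reads, extract the frozen cervical swab and run replicate C. trachomatis qPCR. Move confirmed women to the case pool, then match, saving the cartridge labels for a sensitivity analysis. Cases without reads remain cases, because sequencing misses many infections.

I would expect most to confirm, although the evidence is thin. Check by including blanks and women negative by both methods, since similar positivity there would undermine the result. Suspect contamination if sequencing blanks have comparable reads or the reads follow heavily infected neighbors.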